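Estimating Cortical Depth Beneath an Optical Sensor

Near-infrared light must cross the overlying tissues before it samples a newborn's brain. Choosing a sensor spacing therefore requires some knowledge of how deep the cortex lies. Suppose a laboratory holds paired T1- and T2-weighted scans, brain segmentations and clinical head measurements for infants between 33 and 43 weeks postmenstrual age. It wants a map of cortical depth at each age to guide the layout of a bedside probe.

Depth is measured from the skin, so every error in the outer surface passes into the map. Although two contrasts seem safer than one, adding T2 to FSL Betsurf can make the larger neonatal scalp errors two to three times as big. Older newborns are not spared.

Begin instead by thresholding T1 images that show a complete, undistorted scalp. For each candidate cutoff, calculate w0 × w1 × (m0 − m1)², with w denoting each class's share of voxels and m its mean intensity. Apply the highest-scoring cutoff, fill the head axially, coronally and sagittally, and retain the outermost voxel layer. Cortical depth is the distance from this layer to the nearest cortex.

Because this preference has a narrow evidence base, verify it against manual outlines of about three infants at each of four ages, with T1-only Betsurf as comparator. Summarise nearest-boundary distances in both directions by their mean, 95th percentile and maximum. When means agree, let the last two decide, since a subvoxel average can conceal a large defect directly beneath a sensor.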